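When you treat unlike things alike, you put them at different distances from their best. Take zebrafish sperm, stripped of their membranes and restarted with ATP. A dose that works without calcium can leave them motionless in high calcium. You'd conclude that calcium stops them, yet with less ATP they beat.

Or take caspase-8, a protein-cutting enzyme. At the customary pH it barely cuts its target gasdermin E, so you'd give another protease the credit. Acidify slightly and it does much better. We know neither mechanism, but both errors come from trusting one setting.

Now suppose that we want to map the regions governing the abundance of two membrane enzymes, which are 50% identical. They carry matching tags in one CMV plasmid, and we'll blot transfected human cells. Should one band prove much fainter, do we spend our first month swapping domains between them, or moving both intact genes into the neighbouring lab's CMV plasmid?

Our plasmid is the ATP dose, or the pH, and the faint enzyme may simply be the one it disfavours. We could build twenty chimeras and map nothing but compatibility with that plasmid.

So move the genes first. The same vector can hamper one coding sequence severely and its cousin only slightly, and another can bring them level. Unlike pH, though, a vector has no dial, so you must read the maps. The suspected, unproven culprit is the 5′ untranslated region, so make sure that your neighbours' plasmid differs there. Carry over the tags and Kozak sequences, blot all four constructs together, and take the ratio of the enzymes in each backbone. Start swapping domains only if the gap holds.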